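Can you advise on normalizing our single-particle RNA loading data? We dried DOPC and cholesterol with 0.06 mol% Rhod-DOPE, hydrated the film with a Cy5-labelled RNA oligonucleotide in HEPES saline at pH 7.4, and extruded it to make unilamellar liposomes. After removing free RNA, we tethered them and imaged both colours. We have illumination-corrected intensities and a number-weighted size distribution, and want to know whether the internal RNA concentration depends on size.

The usual first move is to take rhodamine brightness as membrane area and its square root as relative radius, and that is right for your sample.

It becomes unreliable when Rhod-DOPE is premixed into ionizable-lipid nanoparticles assembled in acid. There the anionic dye can scale with volume, probably because cationic lipid draws it into the core with the RNA. Your liposomes have a single bilayer around water and contain no cationic lipid, so the dye stays in the membrane.

Go ahead and calculate r = r₀√(I/I₀), where I is a vesicle's rhodamine intensity, I₀ is the median intensity, and r₀ is the median radius from your size distribution. This assumes that the tethered vesicles are representative of the suspension. Relative RNA concentration is then Cy5 intensity divided by I^1.5. Plot it against radius, and report the fraction of empty vesicles in each size class alongside it.

If concentration is constant, the raw Cy5/rhodamine ratio should on average double when radius doubles. You have no need to change labels or make another batch.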